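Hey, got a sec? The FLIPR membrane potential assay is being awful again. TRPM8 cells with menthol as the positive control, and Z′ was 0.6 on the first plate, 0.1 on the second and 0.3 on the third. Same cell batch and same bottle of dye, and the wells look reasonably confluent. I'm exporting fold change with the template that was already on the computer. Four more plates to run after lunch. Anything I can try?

Check the raw control traces before lunch, because that template may be your problem. Its baseline should end before addition, and its response window should catch the menthol peak while skipping the addition artefact. If it doesn't, re-exporting might rescue all three plates.

If the windows are fine, see which part of Z′ changed. A smaller menthol response suggests temperature or loading differences, as cooling activates TRPM8. Stagger loading so each plate gets 30 minutes in dye and the same equilibration at reader temperature, and use fresh, sealed menthol. Scattered controls suggest dispensing trouble or lifting cells, so change tips and dispense more slowly from slightly higher.

Run one plate with near-maximal menthol and matched DMSO controls, and load the other three once it reaches about 0.5.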